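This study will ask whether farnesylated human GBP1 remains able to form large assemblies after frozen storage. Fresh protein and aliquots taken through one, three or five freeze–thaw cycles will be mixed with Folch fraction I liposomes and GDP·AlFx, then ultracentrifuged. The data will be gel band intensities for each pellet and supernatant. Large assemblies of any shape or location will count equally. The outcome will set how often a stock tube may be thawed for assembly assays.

Sedimentation will be the sole readout. It would be inadequate for a claim about membrane coats, because activated GBP1 coats brain polar lipid but mostly forms free, pelletable polymers beside Folch. That preference varies between laboratories, and a coat study would check its own lipids by electron microscopy. Here, coats and free polymers both meet the endpoint, so the planned lipid and spin are suitable.

1. Each storage condition will be run with and without GDP·AlFx, at matched protein and lipid concentrations.
2. Pellets will be resuspended to the supernatant volume, and equal volumes will be loaded.
3. The sedimented fraction will be P/(P + S), where P and S are the background-corrected pellet and supernatant intensities.
4. The fraction sedimenting without activator will be subtracted, so that protein aggregated by freezing does not count as activation-dependent assembly.
5. Corrected values will be expressed relative to fresh protein from the same preparation and averaged across independent preparations.

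The thaw limit will be the highest tested number of cycles that retains at least 90% of the fresh value.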